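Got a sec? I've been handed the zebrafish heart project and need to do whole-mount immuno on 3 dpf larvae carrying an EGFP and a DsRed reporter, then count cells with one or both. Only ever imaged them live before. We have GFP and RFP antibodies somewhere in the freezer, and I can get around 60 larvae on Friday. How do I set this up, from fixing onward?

I'd do a PFA-fixed double stain with DAPI and count nuclei in confocal stacks. Check the freezer first: you need primaries from different hosts, ideally chicken anti-GFP and rabbit anti-DsRed, and not every anti-RFP recognizes DsRed. If pigment obscures the heart, raise the embryos in 0.003% PTU from 24 hpf.

- On Friday, sort for both reporters, keep some single-reporter siblings and anesthetize in tricaine. Fix in 4% PFA overnight at 4°C, about 15 larvae per tube.
- Wash three times for 10 minutes in PBS with 0.3% Triton (PBT). They can wait in the fridge over the weekend.
- Permeabilize with 10 µg/ml proteinase K for 20 to 30 minutes at room temperature, rinse, refix for 20 minutes and wash. Try two digestion times, since too much damages tissue and epitopes.
- Block for 2 hours in PBT with 5% goat serum, 1% BSA and 1% DMSO.
- Add anti-GFP at 1:500 and anti-DsRed at 1:250 in block for two nights at 4°C, rocking. Wash six times for 30 minutes.
- Add cross-adsorbed goat anti-chicken 488 and anti-rabbit 568 at 1:500, with 1 µg/ml DAPI, overnight at 4°C in the dark. Wash as before.
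- Mount ventral side against the coverslip in 1% low-melt agarose. Scan channels sequentially at 20 to 40x, with 1 to 2 µm steps.

Use about 40 larvae for the stain and the rest for no-primary controls, plus single-reporter siblings given both antibodies to set thresholds. Check the EGFP-only hearts before counting, since an occasional rabbit anti-RFP also binds EGFP and makes green cells look double positive. If they're red, and omitting that primary removes it, use another antibody or native DsRed. Count 10 to 15 intact hearts with Fiji's Cell Counter, moving through the slices because projections create false double positives. Report counts per larva.

If staining is patchy, open the pericardium with fine forceps before blocking. If both reporters are bright, lightly fixed larvae with DAPI alone may be enough. Bear in mind that DsRed matures slowly, so antibody can reveal cells that looked green-only live, which matters if this is a differentiation timing assay.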